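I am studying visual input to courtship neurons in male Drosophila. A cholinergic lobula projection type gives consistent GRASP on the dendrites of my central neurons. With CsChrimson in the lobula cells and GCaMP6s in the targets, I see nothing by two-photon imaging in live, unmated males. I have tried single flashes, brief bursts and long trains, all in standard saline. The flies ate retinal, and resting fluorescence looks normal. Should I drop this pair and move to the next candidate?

Flat traces like yours can arise when excitation reaches a cell but inhibition in the intact brain prevents any measurable calcium rise. Varying the flashes may never overcome that, so keep the pair until you have tested it disinhibited.

Take a saline recording from the GRASP-positive dendrites. Then switch to saline with 150 µM picrotoxin and 50 µM CGP54626, allow 15 minutes, and replay the stimulus without washing out. Four 5 s trains of 10 ms pulses at 40 Hz, with 20 s gaps, will do. Try 300 µM picrotoxin with the same CGP54626 as well, because the best dose for your cells is unknown.

Expect spontaneous transients once inhibition is lifted. To avoid mistaking them for transmission, put males raised without retinal through the same treatment and accept only rises timed to the light. Compare integrated dendritic ΔF/F, averaged per animal, across roughly 10-20 males per group.

A response confined to the drug-treated experimental males supports a pathway that your preparation suppresses, without proving a direct synapse. Publish the blank saline traces beside it. If everything stays flat, the question remains open.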